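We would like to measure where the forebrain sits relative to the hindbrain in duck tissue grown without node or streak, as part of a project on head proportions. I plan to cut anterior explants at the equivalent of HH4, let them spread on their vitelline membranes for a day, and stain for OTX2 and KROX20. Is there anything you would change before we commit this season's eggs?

Watch for OTX2 landing behind KROX20, since duck could share this chick artefact. In HH4 chick explants, the split neural plate folds back into the midline slot. The opening might suffice, or spreading might assist it.

Try about ten explants your way and ten closed. Push the edges together with an eyelash knife, then burn a tight surrounding barrier into the membrane with a 250°C soldering iron. Record the axis and compare CHORDIN-negative explants after a day. Switch if your version shows reversals and the closed ones heal in order.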